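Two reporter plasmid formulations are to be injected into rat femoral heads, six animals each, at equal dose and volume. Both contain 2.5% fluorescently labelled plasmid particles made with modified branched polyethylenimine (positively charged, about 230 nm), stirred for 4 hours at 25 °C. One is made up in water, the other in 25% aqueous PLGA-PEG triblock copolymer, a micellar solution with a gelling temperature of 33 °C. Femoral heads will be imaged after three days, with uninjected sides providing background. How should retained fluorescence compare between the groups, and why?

The image reports how much fluorescent label remains within optical reach in the femoral head. With equal starting doses, a difference should mainly reflect clearance. Particles in water can escape along the needle track and wash out through marrow sinusoids. The copolymer is injectable at 25 °C but should gel at about 37 °C, trapping 230 nm particles and releasing them as it erodes.

One concern is that charged particles could disturb micelle packing and prevent gelation. To erase the advantage, they would have to raise the transition by about 4 °C or more, or severely weaken the gel. However, gelation is driven by hydrophobic association and dehydration of a largely neutral polymer present at ten times the particle content. A small shift is plausible, but outright failure is unlikely, and inverting a vial of the loaded mixture at 37 °C would readily confirm this.

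Another possibility is that cationic particles stick to anionic matrix and cells well enough to persist without a gel. Some will, so the water group should not be blank. Closing the gap would require most of that dose to bind before leakage and perfusion removed it, which is unlikely for a thin liquid injected into vascular bone.

The signal could also come from something other than retained particles. Bone autofluorescence is covered by the uninjected sides, the copolymer has no appreciable visible fluorescence, and attenuation by bone is similar in both groups. If the gel provided no retention, the two groups should therefore look about equally bright above background.

The copolymer group should show stronger, more localised fluorescence at three days, because it forms a depot at body temperature and slows washout. The water group should show a weaker residual signal. This would demonstrate better local retention of labelled material, while transfection would be judged separately from reporter expression.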